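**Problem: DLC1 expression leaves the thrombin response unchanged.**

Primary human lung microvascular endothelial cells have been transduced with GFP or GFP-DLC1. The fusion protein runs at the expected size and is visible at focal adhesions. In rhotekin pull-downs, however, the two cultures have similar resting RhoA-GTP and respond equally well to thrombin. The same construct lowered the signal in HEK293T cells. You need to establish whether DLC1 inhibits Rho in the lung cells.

**Cause.** A lysate mixes Rho from every part of the cell. In primary endothelium, DLC1 can prevent activation at the basal membrane without reducing the total, so an unchanged band may be a false negative. Success in HEK293T cells does not validate the assay here. G-LISA and whole-cell FRET probably share this weakness, although that is an inference.

**Remedy.** Observe the basal pool directly.

1. Introduce dT-2xrGBD, a fluorescent sensor that binds endogenous Rho-GTP, alongside GFP, GFP-DLC1 or catalytically dead GFP-DLC1-R677E. Retain both controls, because the mutant can be dominant negative.
2. Plate at equal density on fibronectin-coated glass. Use the weakest sensor expression that responds clearly in controls.
3. Set up total internal reflection fluorescence (TIRF) imaging with focus lock and a constant angle. This is the essential step, because the sensor changes location without brightening. Nearby GFP-negative cells provide internal controls.
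4. Acquire at 10-second intervals for 3 minutes, add thrombin, and continue for 12 minutes.
5. Subtract background from each footprint's mean intensity to obtain F(t). Divide by F0, that cell's average before thrombin.
6. Plot F(t)/F0 and compare at a preselected time near 2 minutes, over three or more independent experiments. Control signals may rise by about half, but that estimate is weakly supported, so determine sample size with a pilot.
7. Follow cell outlines, and check vehicle and an inert membrane marker, since contraction or detachment also alters the signal.
8. Repeat the pull-down in parallel, including total RhoA, which can vary between constructs.

**Interpretation.** A flat DLC1 trace, with both controls rising and bulk activation preserved, supports local inhibition. It neither identifies the Rho isoform nor proves action at adhesions. Normalization removes resting differences, so assess those through stress fibers, focal adhesions, traction or phospho-cofilin.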